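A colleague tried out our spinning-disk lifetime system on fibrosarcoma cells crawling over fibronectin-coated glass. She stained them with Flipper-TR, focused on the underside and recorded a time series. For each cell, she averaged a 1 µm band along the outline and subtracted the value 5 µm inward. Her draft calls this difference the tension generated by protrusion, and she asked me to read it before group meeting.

That subtraction would come out positive even with actin stopped. Membrane stuck to glass reads about 0.25 ns shorter than free membrane, and a spinning-disk slice, like a point-scanned one, catches free membrane curving upward at the outline. This best explains a 1–2 µm high-lifetime rim, present even at still or retracting edges. Her band sits in that rim, and her reference sits partway down any real gradient.

I recommend these changes:

1. Bin lifetime by distance d from the outline, out to at least 10 µm. Separate advancing, quiet and retracting sectors at ±0.2 µm/min.
2. Image shape-matched cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Their profile flattens where the rim ends.
3. Calculate Δτ(d) = τ_untreated(d) − τ_arrested(d), and compare slopes beyond the rim.
4. Measure the top-bottom difference on this instrument, using upper plasma membrane about 3 µm higher.

Until she has the controls, she should fit slopes without the outer 2 µm. A roughly linear decline over about 10 µm that disappears on arrest would support her claim.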